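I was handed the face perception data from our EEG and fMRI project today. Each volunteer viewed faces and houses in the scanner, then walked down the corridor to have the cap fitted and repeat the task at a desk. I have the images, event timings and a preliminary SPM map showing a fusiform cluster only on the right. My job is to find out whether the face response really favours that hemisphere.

The essential step is to compare right with left directly within each volunteer. A cluster that passes threshold on one side could have a nearly equal partner that just misses on the other, so the picture alone cannot answer the question.

Does the EEG complicate this? It would if the equipment had been on people's heads during imaging. Then the cables could darken a patch enough for SPM to treat it as outside the brain, and the silent side might never have been analysed. But these caps were fitted after scanning, down the corridor. That source of darkening is absent, so it gives me no reason to rescale images or alter the default mask. I'll do the ordinary analysis.

First, I'll run my usual checks of motion, alignment and coverage, and confirm that the image orientation and event timings are right.

Second, I'll define a pair of mirrored fusiform regions from an atlas. Drawing them around the cluster I have already seen would favour the right side before I had tested anything.

Third, I'll fit each person's model to the normalised, smoothed images, with regressors for faces, houses and head movement, and compute faces minus houses.

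Fourth, I'll average that contrast within each region and calculate d = right − left for every volunteer. After plotting the differences to look for outliers, I'll calculate t = mean(d) / (SD(d) / √n), with n − 1 degrees of freedom, where n is the number of volunteers.

Finally, I'll report both regional estimates and the mean difference with its 95% confidence interval, alongside the corrected whole-brain map. If the interval lies above zero, I'll describe the response as stronger on the right. If it spans zero, I'll say that these data do not establish a hemispheric preference.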